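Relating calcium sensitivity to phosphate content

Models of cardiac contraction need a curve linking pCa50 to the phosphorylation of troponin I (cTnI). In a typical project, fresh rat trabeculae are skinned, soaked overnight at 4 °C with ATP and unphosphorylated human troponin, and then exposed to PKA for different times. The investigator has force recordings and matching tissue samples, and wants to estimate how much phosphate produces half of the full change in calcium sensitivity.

Most people would first anchor the curve with exchanged muscle that received no PKA, estimating its phosphorylation as (1 − f) × P, where f is the fraction replaced and P is the original level. Yet more than half of its cTnI may already carry phosphate, probably because kinases left in the tissue act during the cold soak. Since one phosphate can already reduce calcium sensitivity, the curve loses its beginning and the midpoint is misplaced.

The remedy is to dephosphorylate last. Earlier treatment leaves the night for phosphate to return, while kinase inhibitors cannot clear it from native cTnI.

Finish the exchange and mount the muscle. Rinse away ATP with three changes of rigor buffer, made of 25 mM imidazole, 153 mM potassium propionate, 1.5 mM MgCl₂, 10 mM EGTA and 1 mM DTT. Rinse three more times with 1 mM MnCl₂ added and EGTA omitted, as it would bind the manganese. In this solution, apply lambda phosphatase at 3,000 units/mL for one hour at room temperature. Give three washes of ten minutes in relaxing solution, set sarcomere length and measure without delay. Then begin the PKA series, referring each muscle to its own baseline.

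Support for this approach comes from few preparations, so verify it with Phos-tag Westerns of fresh, exchanged and treated muscle, including a kinase-free time control. The band ratio (1P + 2 × 2P)/(0P + 1P + 2P) gives mol Pi/mol, ideally under 0.1 at the anchor point. Include rat and human standards, because human 1P overlaps rat 0P. Obtain f from troponin T, whose human form runs more slowly. Phosphate exceeding the dilution estimate points to overnight kinase activity.

Myosin-binding protein C, troponin T and the regulatory light chain also lose phosphate, so the finished curve may reflect several proteins. Omit the treatment if the model requires their native phosphorylation.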